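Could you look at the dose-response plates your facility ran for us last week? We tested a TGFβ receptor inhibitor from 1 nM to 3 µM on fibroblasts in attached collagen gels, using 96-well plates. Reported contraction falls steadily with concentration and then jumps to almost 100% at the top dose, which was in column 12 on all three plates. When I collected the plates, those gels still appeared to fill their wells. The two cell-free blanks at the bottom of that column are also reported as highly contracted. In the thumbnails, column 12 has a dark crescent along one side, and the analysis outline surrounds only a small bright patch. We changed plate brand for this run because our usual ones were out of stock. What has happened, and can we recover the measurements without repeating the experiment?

This is almost certainly an image analysis error, and it is probably recoverable, though I'm going by your description and haven't seen the files. Cell-free blanks shouldn't contract, and your gels still filled their wells. The software has outlined the bright patch as the gel and reported its small area as contraction.

The new plates probably have slightly different well positions or wall geometry, so the old plate definition put column 12 off centre and cast a shadow. Meniscus or edge lighting effects could look similar. Displaced well rims in the images would point to the plate definition.

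1. Ask for the original full-resolution images and outlines, and keep the plates hydrated.
2. Recentre the well masks and reanalyse all wells with one method, or trace the gel edges in Fiji, blind to dose.
3. Confirm that the blanks read near zero, and check the other columns for smaller errors.
4. If the crescent hides too much edge, reimage with the correct plate definition or a flatbed scanner. This only recovers the endpoint reliably if the gels were fixed.
5. Failing that, exclude column 12, state why, and fit the remaining doses. You only need a repeat if they don't define the lower plateau.

Next time, image a blank plate when changing brands and vary dose positions between plates.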